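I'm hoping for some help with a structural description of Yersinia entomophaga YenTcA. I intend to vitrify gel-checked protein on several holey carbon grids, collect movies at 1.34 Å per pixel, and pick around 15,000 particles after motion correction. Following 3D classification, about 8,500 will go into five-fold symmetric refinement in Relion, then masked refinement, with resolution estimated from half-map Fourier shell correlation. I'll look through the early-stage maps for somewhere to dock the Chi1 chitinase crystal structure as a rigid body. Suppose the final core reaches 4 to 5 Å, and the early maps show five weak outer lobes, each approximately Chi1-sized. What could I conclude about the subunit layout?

The useful detail is that the lobes appear in your early maps, before masked refinement. Weak peripheral density can make one wonder about mask artefacts or fitted noise, but that would need a tight mask shaping the region, a starting reference already containing lobes, or alignment driven by noise. Early Relion refinement normally uses only a broad spherical mask, and thousands of images of a particle this large align reliably at low resolution. Overfitting mainly adds fine speckle, and is unlikely to build a compact body the size of a roughly 60 kDa protein. I would treat the lobes as part of the complex.

Their weakness has an ordinary explanation. Alignment is dominated by the rigid core, so outer subunits that move, or are missing from some particles, become blurred. They may fade further as refinement concentrates on the core and the map is sharpened, which makes the early maps a sensible place to dock.

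You could therefore describe a well-ordered pentameric core with five peripheral sites consistent with flexibly attached Chi1. At 4 to 5 Å, the core should show helices and domain boundaries, with few side chains. Dock Chi1 into the unsharpened, low-pass-filtered map, and report its approximate position and the part of the core it adjoins.

Keep the wording matched to the resolution of the lobes. Because five-fold symmetry is imposed, they represent five equivalent sites, which need not all be filled in every particle. The fit will not establish residue contacts or necessarily a unique orientation, and since Chi2 shares the chitinase fold, the name Chi1 is firmest once Chi2 is accounted for elsewhere in the map. A figure showing the refined core inside the transparent early map, with Chi1 provisionally placed in each lobe, would convey the layout well.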